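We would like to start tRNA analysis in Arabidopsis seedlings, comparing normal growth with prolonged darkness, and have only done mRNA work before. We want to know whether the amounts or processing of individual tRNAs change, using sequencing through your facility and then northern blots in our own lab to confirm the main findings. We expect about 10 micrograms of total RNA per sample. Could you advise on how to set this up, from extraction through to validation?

We would use a dedicated method such as mim-tRNAseq, because tRNA modifications defeat standard library preparation. Your 10 µg should be enough: allow about 3 µg for sequencing and 1 µg for quality checks, leaving 6 µg for northerns.

Grow four biological replicates per condition, harvest at the same time of day, and collect dark samples under dim green light. Keep sucrose consistent, ideally omitting it, since it blunts dark starvation. Freeze immediately, extract with TRIzol, and avoid columns that lose RNA below 200 nucleotides. Send the RNA in water on dry ice.

Aim for 5 to 10 million reads per sample, mapped to nuclear, plastid and mitochondrial tRNAs. Add a spike-in and report the compartments separately, because changes in plastid tRNAs can distort everything else. Near-identical genes will have to be grouped. These libraries report mature abundance and CCA completeness well, but precursors and fragments need separate size fractions, so tell us beforehand if they are a priority.

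For validation, run 2 to 3 µg on a 10% urea gel, transfer to charged nylon, crosslink, and hybridise with labelled oligonucleotides. Use mature tRNA probes for abundance and leader, trailer or intron probes for processing, with U6 and a gel stain to check loading. Closely spaced tRNA bands need not run in order of length, so if a doublet appears, check the CCA read counts and test the 3′ ends, for example by CCA-dependent splint ligation, before assigning the bands. Membranes can be reprobed, but grow spare seedlings, as precursors may need 10 µg per lane.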